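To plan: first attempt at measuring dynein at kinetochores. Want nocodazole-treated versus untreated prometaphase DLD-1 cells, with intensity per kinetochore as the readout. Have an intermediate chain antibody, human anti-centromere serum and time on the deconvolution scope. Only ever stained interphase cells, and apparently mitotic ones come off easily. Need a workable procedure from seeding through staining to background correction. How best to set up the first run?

1. Seed on poly-L-lysine-coated #1.5 coverslips, reaching 70% confluence after two days.

2. Give 3.3 µM nocodazole or DMSO for one hour.

3. To retain mitotics, skip rinsing and pipette gently. Fix in methanol at minus 20 °C for 10 minutes, comparing 4% PFA plus 0.2% Triton on spares.

4. Block in 3% BSA, then apply both primaries overnight, followed by cross-adsorbed secondaries and DAPI.

5. Collect 0.2 µm stacks of 15 early prometaphase cells per condition. Set one exposure using nocodazole cells, which should be brightest.

6. Enlarge centromere masks to include the corona. From each integrated intensity, subtract the surrounding ring's median multiplied by mask size.

7. Normalize to similarly corrected centromere signal, average 20 kinetochores per cell, and repeat three times.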